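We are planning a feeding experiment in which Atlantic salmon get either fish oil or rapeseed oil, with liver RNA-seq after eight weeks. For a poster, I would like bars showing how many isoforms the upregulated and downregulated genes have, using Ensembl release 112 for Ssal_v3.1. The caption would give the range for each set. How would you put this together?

Your range could mislead, because transcript counts in that annotation end at ten. A caption saying "one to ten isoforms" would present the annotation's ceiling as a limit of the fish. Before selecting any liver genes, count the distinct transcripts for every gene in the unfiltered GTF and make a frequency table, so that you can see the cutoff. Then draw both diet-responsive sets with their top-count genes retained. Call the last bar "10 or more", and replace the range with the percentages of upregulated and downregulated genes that reach it.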